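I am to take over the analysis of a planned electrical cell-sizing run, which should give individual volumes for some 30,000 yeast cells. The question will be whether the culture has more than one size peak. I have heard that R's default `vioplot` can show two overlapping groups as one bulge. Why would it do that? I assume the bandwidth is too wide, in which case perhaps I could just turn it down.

The effect itself is real. Given two equal Gaussian groups about 2.5 within-group standard deviations apart, the default plot shows one bulge, and 30,000 cells will not rescue it.

My explanation is less certain. Oversmoothing is the leading candidate, but the fault could lie in how the package evaluates or draws the density. Turning down the bandwidth therefore shouldn't be my whole response.

Fortunately, I can act without knowing the cause. I'll take the unrounded per-cell volumes, rather than the instrument's binned summary, and run Hartigan's dip test with `diptest::dip.test(volume)`. I'll also draw them using ggplot2's `geom_violin`, whose defaults do resolve large, equal Gaussian groups at that spacing.

If those two conflict, I'll see which one errs on simulated flat, single-group and two-group samples of 30,000, with separations of 2 to 3 standard deviations and around 100 repeats apiece. If neither points to multiple peaks, I'll record "no evidence of multimodality". If I get a small p-value and a violin with several lobes, I'll report multimodal cell volumes and state which functions showed it.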